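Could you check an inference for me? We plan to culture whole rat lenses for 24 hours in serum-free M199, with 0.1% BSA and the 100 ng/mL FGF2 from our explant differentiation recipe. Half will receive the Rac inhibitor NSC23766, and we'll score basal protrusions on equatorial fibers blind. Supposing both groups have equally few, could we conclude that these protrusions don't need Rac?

Not yet. You are asking a dose chosen to transform cells to keep an organ as it was. When a supplement also acts on the structure being measured, an excess moves the control away from normal. If it pushes the same way as the drug, the drug may have nothing left to do.

In mouse lenses, FGF suppresses Rac-dependent protrusions. I suspect it would in rats too, so your groups could match because the medium had already removed the lamellipodia. You would then dismiss Rac wrongly.

Intact mouse lenses need only about 1 ng/mL FGF2 to stay near normal for a day. Even 5–25 ng/mL suppresses protrusions further and crowds the tips, so explant doses are the wrong guide. The evidence is largely qualitative and doesn't establish a rat dose. Compare 0, 0.5, 1 and 5 ng/mL with freshly fixed rat lenses, aligning images at the equatorial fulcrum, and choose the closest match, making sure posterior lamellipodia remain. Then titrate NSC23766 in that medium, starting from the 100 µM used for mouse lenses. Inhibitor margins can be narrow: nitro-blebbistatin works on mouse fibers at 40 µM but makes them abnormal at 50. Interpret a negative result only when your vehicle lenses still have protrusions to lose.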